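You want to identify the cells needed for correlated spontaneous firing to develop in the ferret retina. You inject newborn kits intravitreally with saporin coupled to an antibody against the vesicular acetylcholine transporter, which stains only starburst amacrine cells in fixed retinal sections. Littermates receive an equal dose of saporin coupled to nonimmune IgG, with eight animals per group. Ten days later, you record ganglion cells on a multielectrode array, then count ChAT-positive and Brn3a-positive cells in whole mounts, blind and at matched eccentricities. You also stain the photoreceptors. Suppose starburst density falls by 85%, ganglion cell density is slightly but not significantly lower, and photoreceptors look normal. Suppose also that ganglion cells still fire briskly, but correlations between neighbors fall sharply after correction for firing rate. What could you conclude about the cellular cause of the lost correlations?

Brisk firing tells me that the retinas were alive and their ganglion cells excitable, and the rate correction makes a simple change in activity an unlikely source of the lost correlations. The small fall in ganglion cell density could be real, but modest thinning should not by itself desynchronize the remaining neighbors. Blind counts at matched eccentricities make the starburst depletion credible, while the control conjugate accounts for injection injury and untargeted saporin uptake. Something that depends on this antibody has disrupted the network.

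Were starburst cells the only part of that network it damaged? The evidence for specificity comes from fixed sections, which show where antibody binds once cells have been cut open. Killing depends on which living cells bind and internalize it in the newborn eye. Very little saporin needs to reach the cytosol, so weak or transient expression, or binding to a surface epitope destroyed by fixation, could kill cells that never stain. Nonimmune IgG would not reproduce any of that.

My histology only partly closes this gap. Normal photoreceptors argue against wholesale toxicity, but they lie far from the vitreous. Brn3a reports on ganglion cells, and ChAT on the intended target. I have not examined the other amacrine cells, which shape correlated activity, or the developing bipolar cells, which take over driving it as cholinergic waves give way to glutamatergic ones. Substantial damage there could leave every one of my measurements looking just as it does, and I would credit starburst cells with the effect of a broader lesion.

Starburst loss remains the likeliest cause, because early retinal waves depend on cholinergic transmission. That expectation, however, cannot establish that my lesion was selective. I would conclude that the treatment depletes starburst cells and disrupts correlated firing, with the responsible cell type probable but unproven. Before claiming that starburst cells are required, I would count other amacrine and bipolar populations in both groups, and check which cells are dying in the first days after injection, before their remains are cleared.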